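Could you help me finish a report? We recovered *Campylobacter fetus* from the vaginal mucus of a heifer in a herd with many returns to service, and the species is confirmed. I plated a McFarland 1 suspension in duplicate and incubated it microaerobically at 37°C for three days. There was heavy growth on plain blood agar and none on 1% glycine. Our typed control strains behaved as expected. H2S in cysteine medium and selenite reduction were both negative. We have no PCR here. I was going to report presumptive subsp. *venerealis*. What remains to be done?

Your isolate failed to grow on 1% glycine while growing well without it, and that makes the conventional reading appropriate. Go ahead with presumptive subsp. *venerealis*.

The standard plate misleads people when an isolate does grow on it. Some *venerealis* strains, particularly biovar intermedius, tolerate as much as 1.1% and get mistaken for subsp. *fetus*. In that situation you would test several concentrations and insist on growth above 1.1% before reporting *fetus*. Your organism is already inhibited at 1%, so stronger plates would cost three more days without changing the interpretation.

I would finish the case as follows.

1. Document the growth on plain agar, the agreement between duplicates and the control results. Together they show that the blank plates reflect inhibition by glycine, with a viable inoculum and working medium.
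2. Enter the two negative biochemical reactions. They fit classical *venerealis*, whereas intermedius and subsp. *fetus* would be expected to produce H2S and reduce selenite. There is no reason to add a 42.5°C test, which gives inconsistent answers.
3. Issue the report with the concentration stated: "The isolate is presumptively identified as classical *C. fetus* subsp. *venerealis*. It grew without glycine, did not grow at 1% (w/v), and was negative for H2S production and selenite reduction."
4. Keep a stock and send a fresh, pure culture to your reference laboratory, as you would for any presumptive *venerealis*. A classical strain should carry the insertion sequence ISCfe1 and show the *tcyB* deletion. Both markers have rare exceptions, which genome phylogeny can settle.
5. Tell the herd veterinarian now, and follow your local notification rules for suspected bovine genital campylobacteriosis.

Keep the word "presumptive" until the genetic result arrives, because biochemical identification is never final. You have enough to send the preliminary report today.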